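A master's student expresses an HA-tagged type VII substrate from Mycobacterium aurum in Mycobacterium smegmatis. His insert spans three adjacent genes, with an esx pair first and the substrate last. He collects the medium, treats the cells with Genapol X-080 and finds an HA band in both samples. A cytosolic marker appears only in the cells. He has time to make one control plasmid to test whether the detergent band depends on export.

**1. How do the two bands arise?**

The medium contains released protein, whereas Genapol recovers protein still associated with the envelope. These outcomes can have different requirements. A secretion motif mutation may therefore abolish the first band and spare the second, so it cannot automatically define extraction background.

**2. Which plasmid should he make?**

He should remove both esx genes while retaining the promoter and the substrate's ribosome-binding site, coding sequence, motif and tag. This can eliminate both bands without stopping production. It is the better-supported choice, although its generality is uncertain and he must verify it.

**3. What would show that it worked?**

He should compare whole cells, medium, extract and extracted pellet from both strains. The deletion must leave a convincing cellular HA band, with none in either medium or extract. Extra intracellular accumulation is unnecessary. The cytosolic marker should stay inside, and a native surface protein should extract normally. If HA remains extractable, he should test a mutant of the responsible secretion system.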